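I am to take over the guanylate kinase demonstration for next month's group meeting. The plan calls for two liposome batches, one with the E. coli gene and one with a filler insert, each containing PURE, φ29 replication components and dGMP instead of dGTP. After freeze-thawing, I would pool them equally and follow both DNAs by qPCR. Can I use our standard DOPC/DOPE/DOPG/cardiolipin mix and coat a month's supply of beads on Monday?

What I need is for the gene to help its own template more than the filler. Our standard membrane supports expression and replication, but that says little about who gets the benefit. Filler DNA won't replicate alone, yet it will replicate substantially once producer liposomes share its tube. Nucleotide leakage is the likely explanation, charge notwithstanding, although fusion or brief rupture could also do it.

Loading less DNA won't solve this, since my genotypes already start in different vesicles.

So the lipids must change to DOPC/DOPE/DOPG/cardiolipin/cholesterol, 35/25/8.5/1.5/30 mol%. For each template I'll divide final copies by initial copies, then take the kinase-to-filler ratio. In an equal pool, cholesterol makes that ratio about twice as large. It only partly ties the benefit back to the gene, so I'll tell the group to expect some filler amplification.

The month's supply is out as well. Cholesterol-containing beads held at −20 °C longer than two days can compromise the reaction. I'll order cholesterol now and put bead coating at the start of each run.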